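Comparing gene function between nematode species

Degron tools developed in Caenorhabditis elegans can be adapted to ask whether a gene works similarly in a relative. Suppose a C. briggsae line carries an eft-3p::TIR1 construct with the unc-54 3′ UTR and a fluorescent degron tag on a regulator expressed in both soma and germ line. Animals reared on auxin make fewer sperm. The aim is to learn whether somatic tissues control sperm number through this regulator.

A construct's intended expression pattern does not establish where its target is lost. In C. elegans, this supposedly somatic driver can strongly deplete germline protein, so a defect arising within germ cells can be credited to the soma. Findings are mixed even in that species, and the behavior in C. briggsae must be checked directly.

Using the same dose, duration and stage as the sperm assay, locate the gonad's middle plane with an independent germline marker. Average the target signal in about three distal regions, and examine the cells forming sperm as well. Obtain background from untagged animals carrying the driver and marker, and a reference from tagged animals lacking TIR1. The fraction remaining is (test − background)/(reference − background). Include untreated driver animals, since degradation can occur without auxin.

Then compare a germline-only driver with single-tissue somatic drivers, validating each in this species. Somatic control is supported when somatic depletion lowers sperm number with germline protein preserved. A normal count after verified germline depletion strengthens the case. Until then, report the site as unresolved.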